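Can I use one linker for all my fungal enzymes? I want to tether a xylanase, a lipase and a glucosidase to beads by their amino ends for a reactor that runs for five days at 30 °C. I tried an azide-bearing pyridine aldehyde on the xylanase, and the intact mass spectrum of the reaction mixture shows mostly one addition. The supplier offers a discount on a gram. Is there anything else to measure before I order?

Buy small amounts of several reagents and try each on all three enzymes. Yield, attachment site and lifetime depend on the enzyme–reagent pair. Even a 2-pyridinecarboxaldehyde (2-PCA) like yours can attach persistently somewhere other than the terminus or a lysine, although how often is unknown.

Check that the termini are unblocked, then compare two 2-PCAs, a triazolecarbaldehyde and an oxazoline. The first two classes cannot cyclize with proline in second position, and oxazolines also modify lysines. Incubate 50 µM enzyme with 100 equivalents in pH 7.5 phosphate for 23 hours at 37 °C. Take spectra before and after 24 hours of dialysis at 4 °C, and divide the singly modified intensity by the total for all forms, including unmodified enzyme.

If double additions survive, the single additions may be misplaced too. Locate them by digestion and tandem mass spectrometry, or drop that reagent.

Next, dialyze at 30 °C for five days and remeasure, since leftover linker can reattach and hide losses. Order the gram only if that linker leaves enough correctly placed azide on every enzyme.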